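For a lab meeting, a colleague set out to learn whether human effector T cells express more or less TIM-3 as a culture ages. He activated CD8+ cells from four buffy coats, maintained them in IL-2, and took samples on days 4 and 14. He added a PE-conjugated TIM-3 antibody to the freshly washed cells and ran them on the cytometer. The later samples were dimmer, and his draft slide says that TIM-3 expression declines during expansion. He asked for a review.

The slide may have the direction wrong. Antibody added to intact cells reports only surface TIM-3, and late effectors can keep much of theirs inside. The cells could be getting dimmer while gaining protein. He should write "surface TIM-3 declines" for now, then repeat the expansion and measure surface and total protein together.

1. At each harvest, save cells for a whole-cell lysate. Label the rest with a fixable viability dye and anti-CD8, and divide each donor's sample into surface and total tubes.
2. Give both tubes saturating anti-TIM-3 for 30 minutes on ice, then wash.
3. Fix both in 2% paraformaldehyde for about 15 minutes, wash, and permeabilize. Five minutes in 0.1% Triton is a starting point for clone F38-2E2. Check that the epitope and fluorophores survive.
4. Block with serum. Incubate the total tube with the same conjugate for another 30 minutes and the surface tube with buffer. Wash twice and acquire.
5. Process fluorescence-minus-one controls identically. They miss the extra nonspecific binding in permeabilized cells, so titrate the second stain against TIM-3 knockdown cells or unstimulated Jurkat cells.
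6. Subtract matched background from each median to get surface signal S and total signal T. Report S(day 14)/S(day 4) and T(day 14)/T(day 4) separately for every donor.
7. Immunoblot the lysates to confirm the total, and rely on the blot if permeabilized staining fails. Confocal imaging can confirm location, with qPCR as supporting evidence of expression.

Step 6 decides what the slide should say. A surface ratio below one with a total ratio above one means that the cells contain more TIM-3 but display less. Falling S/T suggests an inward shift, although it is only a relative index because fixation alters binding.

Evidence for this pattern is limited to one culture system, and the paired flow assay still needs validation, so he should not skip the blot.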